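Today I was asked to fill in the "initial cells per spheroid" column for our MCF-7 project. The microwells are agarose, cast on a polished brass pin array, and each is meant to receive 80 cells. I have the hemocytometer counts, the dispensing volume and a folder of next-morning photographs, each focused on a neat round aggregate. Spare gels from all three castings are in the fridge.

I could type 80 all the way down, but even with perfect dispensing that is only a ceiling. Withdrawing those pins may have roughened the gel, polished or not. Cells can snag on damaged agarose without adhering to it, perhaps 10–50% of them, and most would still be there days later. My photographs cannot settle this, because the rest would round up anyway and the walls are out of focus.

So I need to see the walls. I will seed fluorescently labeled cells into several spare wells from each casting, fix the starting time at six hours, and image from rim to bottom. While seeding, I will keep the suspension stirred and count ten test dispenses.

My starting number will be cells delivered minus cells outside the aggregate. Dividing that by cells delivered gives the collected fraction. Nuclear counts in a few early aggregates should agree.

I want separate columns for seeded and measured numbers, with standard deviation, well count and time. The loss range is too poorly supported to correct the old runs, so I will label those "cells seeded, incorporation not measured."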